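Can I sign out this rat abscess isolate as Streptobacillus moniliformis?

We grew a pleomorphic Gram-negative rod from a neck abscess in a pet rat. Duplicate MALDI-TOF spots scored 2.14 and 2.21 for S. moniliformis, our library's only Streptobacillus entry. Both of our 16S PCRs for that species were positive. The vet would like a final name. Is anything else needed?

Best answer: Report "Streptobacillus sp." and note that S. moniliformis is presumptive. A sister species can share enough protein peaks to exceed 2.0, and your library has no competing entry to catch it. It can share the primer sites too, so all three results together establish only the genus. That holds even if distant relatives clearly fail, and a rat host does not settle it.

To name the species:

1. Compare nearly complete 16S, including the first 300 bases, with type strains. Expect about 99.8% identity or better, since sisters can exceed 98%.
2. Align and concatenate groEL, recA and gyrB. Build a bootstrapped maximum-likelihood tree with type strains and confirmed isolates, and require yours to fall inside the species cluster.
3. If doubt remains, calculate average nucleotide identity against the type strain in both directions. The boundary is 95–96%. Keep "sp." if nothing matches.

Evidence for these false matches is thin, and labs report mixed results. Check your own system by adding sequence-confirmed spectra and seeing whether the nearest relative separates in both scores and a dendrogram.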